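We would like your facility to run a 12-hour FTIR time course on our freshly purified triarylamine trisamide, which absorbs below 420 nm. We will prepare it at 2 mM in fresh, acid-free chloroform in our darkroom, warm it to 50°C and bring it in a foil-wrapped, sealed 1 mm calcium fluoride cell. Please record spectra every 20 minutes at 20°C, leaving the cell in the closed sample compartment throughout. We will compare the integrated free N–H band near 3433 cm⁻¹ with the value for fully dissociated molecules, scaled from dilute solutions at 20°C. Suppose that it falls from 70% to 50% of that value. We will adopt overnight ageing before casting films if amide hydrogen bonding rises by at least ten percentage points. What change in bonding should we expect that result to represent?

My starting reading is that the bonded fraction rises from 100 − 70 = 30% to 100 − 50 = 50%. Before accepting that, I want to know whether anything else could shrink the free N–H band.

Light is my first concern, because triarylamines in chloroform can photo-oxidise to radical cations that trigger assembly. But your sample is freshly purified, prepared in darkness in acid-free solvent and kept enclosed. The spectrometer's reference laser may pass through it, but that is red or near-infrared, well beyond absorption ending at 420 nm, and the infrared source supplies negligible violet light. I can set that aside.

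Could the measurement itself mislead? Chloroform transmits adequately near 3433 cm⁻¹ at this path length. The seal prevents evaporation and water uptake, and integration accommodates small changes in band shape. Because you use the free band against a dissociated reference, the stronger absorption of bonded N–H does not enter the calculation. Aggregates settling out of the beam could bias it, but they would mostly remove groups that are already bonded.

That leaves temperature. If the cell arrives warm, the first spectrum could include dissociation that reverses simply on cooling, exaggerating the benefit of ageing. A thin cell should equilibrate within roughly the first interval or two, however, so your time course will itself distinguish that from a decline over hours. The reference is also at the measurement temperature.

I would therefore read the result as a real increase of about 50 − 30 = 20 percentage points in hydrogen-bonded amide N–H groups, twice your threshold, and adopt overnight ageing. I am fairly confident of this, provided the 70% starting value comes from a spectrum taken once the cell has reached 20°C.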